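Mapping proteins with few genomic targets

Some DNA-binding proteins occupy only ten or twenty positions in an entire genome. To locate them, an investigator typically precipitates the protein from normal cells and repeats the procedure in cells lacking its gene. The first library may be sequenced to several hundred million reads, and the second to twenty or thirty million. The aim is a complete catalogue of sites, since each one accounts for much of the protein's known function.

At this imbalance, MACS2's built-in scaling can lose about half the peaks that subsampling recovers. Draw five random ChIP subsets at 1 to 1.5 times the control's depth, and call each against the control at q = 0.05. Evidence for the loss is narrow, so also call the whole library, setting it aside if it finds fewer peaks.

To test completeness, recall the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is fragment length. Peaks consistently passing pairwise irreproducible discovery rate analysis at 0.01 should match the default subset calls. Otherwise, try other depths.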